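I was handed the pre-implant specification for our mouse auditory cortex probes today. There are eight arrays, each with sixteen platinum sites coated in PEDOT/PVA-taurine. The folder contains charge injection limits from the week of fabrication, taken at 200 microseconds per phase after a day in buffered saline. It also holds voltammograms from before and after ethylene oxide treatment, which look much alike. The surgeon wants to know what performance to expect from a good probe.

My first thought is to copy the fabrication limits, but the voltammograms cannot justify that. They describe charge storage during a slow sweep, which can initially hold steady while short-pulse performance falls. After drying and ethylene oxide, I should expect a lower injection limit.

So I need new voltage transients from aerated, fully rehydrated probes, handled aseptically. I will use the original saline setup and the same balanced biphasic pulses. At each site, I will find the current at which the end-of-cathodic-phase voltage, minus the access voltage, reaches −0.6 V against Ag/AgCl. Multiplying by 200 microseconds and dividing by geometric area gives my limit.

I will average within each probe, and those averages will set the specification and its tolerances. Dividing each by its fabrication value will show our loss, for which I have no established factor to borrow.

The evidence is slim and the cause unsettled, so I will also ask for unsterilised spares to dry and rewet. The surgeon must know that polarisation still needs checking once implanted.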